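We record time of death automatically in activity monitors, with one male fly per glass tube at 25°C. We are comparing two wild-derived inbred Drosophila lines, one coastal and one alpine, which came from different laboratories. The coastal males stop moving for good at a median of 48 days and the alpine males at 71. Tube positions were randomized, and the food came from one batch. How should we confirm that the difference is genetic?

Start by excluding an infection that traveled with one line. Individual tubes cannot help with this, because each male brings along whatever he caught in his rearing vial. Nora virus commonly circulates unseen through feces and can make an uninfected line look around 30–60% longer-lived. That range is tentative, and monitor tubes may themselves alter survival, so run another wild type before accepting 48 days as normal.

Assay every line by RT-qPCR at three weeks of age or older, alongside a known positive and a host reference gene. If any carries virus, give embryos from all of them three minutes in 3% bleach and two one-minute washes in distilled water. Rear them on fresh food, with no spent medium from untested flies. Wait at least two generations and confirm that they are negative before loading clean tubes. Keep their handling separate, and test old males from each run, since cleaned lines can pick the virus up again.

Use ANOVA on medians from three or more independent runs, correcting for multiple comparisons. Begin mapping crosses only if the alpine advantage remains.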